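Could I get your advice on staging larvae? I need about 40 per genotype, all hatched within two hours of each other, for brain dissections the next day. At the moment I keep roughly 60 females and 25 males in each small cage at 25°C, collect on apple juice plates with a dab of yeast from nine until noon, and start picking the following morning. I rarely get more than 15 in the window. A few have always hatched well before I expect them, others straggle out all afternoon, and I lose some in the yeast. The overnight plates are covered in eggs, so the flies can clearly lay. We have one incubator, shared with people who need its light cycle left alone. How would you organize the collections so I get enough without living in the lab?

I'd add a pre-lay, move the collection to late in the flies' day, and stage by hatching. Your early larvae probably come from eggs that females held after fertilization, and your low yield from collecting in the morning, since laying peaks around lights-off.

Set up two cages per genotype, each with about 100 females and 50 males if they fit comfortably. Use flies three to seven days old, and give them two days in the cage with fresh yeast paste. Assuming your lights go off in the evening, try this:

- At 2 pm, put on a warm, yeasted plate for an hour to draw out retained eggs, then discard it.
- Collect from 3 to 6 pm with the cages undisturbed in a ventilated dark box inside the incubator. Darkness tends to help laying, and nobody's light cycle changes.
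- At 12:30 the next day, remove the yeast and every hatched larva. Hatching takes roughly 21 to 24 hours at 25°C, so the main wave should be just starting.
- Add a pinhead of thin yeast paste, which attracts larvae without hiding them.
- At 2:30, pick all the new larvae onto food, about 50 per genotype to cover losses. If you're short, pick a separate batch at 4:30 and dissect it two hours later.

That gives you larvae 24 hours past hatching early the following afternoon.

On the first run, count the eggs, aiming for 150 to 200 per genotype, since only some will hatch in your window. Too few means you need more or better-fed females. If there are plenty but most hatch after you pick, shift the window later. If many are still unhatched a day later, suspect unmated females or lethal genotypes, such as balancer homozygotes, and add males or scale up accordingly.

Your overnight plates are a good fallback. Clear them of yeast and larvae in the morning and pick two hours later. A crowded plate may well give you 40 by itself.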